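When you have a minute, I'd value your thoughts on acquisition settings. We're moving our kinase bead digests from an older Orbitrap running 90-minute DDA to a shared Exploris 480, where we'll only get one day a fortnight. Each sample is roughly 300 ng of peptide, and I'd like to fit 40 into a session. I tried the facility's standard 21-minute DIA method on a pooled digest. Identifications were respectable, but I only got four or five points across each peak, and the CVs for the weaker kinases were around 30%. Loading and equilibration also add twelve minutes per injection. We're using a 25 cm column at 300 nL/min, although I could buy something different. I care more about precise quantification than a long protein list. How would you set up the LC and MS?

I'd use a shorter column and a faster DIA cycle, aiming for eight to ten points per peak. Forty runs at 33 minutes already take 22 hours, leaving little for QC.

1. Buy a 15 cm, 150 µm column with 1.5 to 1.9 µm C18, and run at about 1 µL/min and 50 °C. Trap loading and fast equilibration should bring overhead to around five minutes.
2. Run 24 minutes from about 5 to 30% acetonitrile, plus a two-minute wash. Forty samples then take under 21 hours.
3. Cover m/z 400 to 900 with about 25 variable windows, using 15,000 MS2 resolution, 22 ms maximum injection, 1000% AGC and 28% collision energy. With a 60,000 MS1 scan, the cycle is about 1.1 seconds, which suits peaks 9 to 11 seconds wide at the base.
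4. Analyse in DIA-NN or Spectronaut with match between runs or a library from gas-phase fractions of your pool.
5. Randomise samples and inject the pool every ten runs.

First test five pooled injections, looking for CVs below 15 to 20%. If weak kinases remain noisy despite enough points, they're short of ions, so try 30,000 resolution with half as many windows. You can test the faster cycle on your present column before buying. If only a few dozen kinases matter, scheduled PRM should give the best precision.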